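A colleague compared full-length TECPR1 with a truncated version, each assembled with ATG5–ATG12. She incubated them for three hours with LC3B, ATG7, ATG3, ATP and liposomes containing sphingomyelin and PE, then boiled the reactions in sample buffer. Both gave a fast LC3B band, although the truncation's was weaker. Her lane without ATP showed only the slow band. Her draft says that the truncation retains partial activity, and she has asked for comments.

This gel cannot yet support partial activity. ATG7 uses ATP to AMPylate LC3B, and the resulting soluble species can share a position with LC3B-II. The truncation's fast band might contain no lipidated protein at all. Leaving out ATP abolishes both species, so her control would look clean either way.

She should repeat the experiment with precleared proteins, adding no-ATG3 and no-liposome reactions. While the liposomes are still intact, she should sediment them at around 180,000 × g for 30 minutes and promptly collect the entire supernatant. After matching the fractions' volumes with sample buffer, she should load equal amounts by volume and quantify Coomassie bands in the linear range, subtracting background.

Percent lipidation is **100 times the fast pellet band, divided by all LC3B in the two fractions**. A lipid tracer will confirm that the membranes came down.

Her claim stands if the truncation gives a fast pellet band above the control pellets. If its fast band stays in the supernatant and also appears without ATG3, she has evidence of activation by ATG7 only.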